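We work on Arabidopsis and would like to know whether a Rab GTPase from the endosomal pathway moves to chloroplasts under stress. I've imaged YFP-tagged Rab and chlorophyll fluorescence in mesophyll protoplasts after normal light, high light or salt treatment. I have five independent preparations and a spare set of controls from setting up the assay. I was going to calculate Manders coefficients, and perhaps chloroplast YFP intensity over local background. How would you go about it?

Your choice depends on where the Rab ends up. Chlorophyll marks the chloroplast's interior, and an endosome parked against the envelope may share hardly any pixels with it. Manders could then miss substantial recruitment. Your local background would contain those endosomes too, so the intensity ratio could fall as more arrived. I would proceed as follows.

1. Trace both intensities across chloroplasts in all three conditions. This matters most, because different stresses can arrange one protein differently. Keep Manders if the peaks line up. If YFP peaks off to the side anywhere, apply the remaining steps to everything.

2. Run median and top-hat filters on both channels and threshold them into masks, checking that whole chloroplasts survive the filtering.

3. Move a square window over each image, recording chloroplast area m, Rab area p and the area u covered by either, all in pixels. Calculate min(m/p, p/m) × (m + p)/(2u), assigning zero if either signal is absent. Matching masks give 1, and equal but separate patches give 0.5.

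4. Use only your spare controls to pick the window. Test 4, 8, 16 pixels and so on up to a protoplast's width, and keep whichever best distinguishes them. Choosing on the real comparison would exaggerate significance.

5. Average the nonzero scores and compare treatments with preparations as your replicates.

6. Repeat with higher and lower thresholds, and tally the discarded windows. The score depends on relative areas, and chloroplasts are much larger than endosomes.

7. Measure each punctum's distance to the nearest chloroplast, then repeat with puncta scattered randomly through the same cytoplasm. Exclude the vacuole, which crowds everything else together.

The index rests on little evidence, so use those distances to check it in your plants. They may serve just as well. Call the result negative only if proximity is unchanged and the stresses demonstrably took effect. If proximity rises, you can claim that Rab gathers near chloroplasts, but docking would need other evidence.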